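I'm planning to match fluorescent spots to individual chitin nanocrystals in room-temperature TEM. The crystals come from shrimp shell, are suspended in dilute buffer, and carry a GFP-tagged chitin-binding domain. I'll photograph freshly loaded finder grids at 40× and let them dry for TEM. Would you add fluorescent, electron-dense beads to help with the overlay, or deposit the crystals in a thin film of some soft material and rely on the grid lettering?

Your specimen loses its liquid between the two photographs, and the objects you want to match are only resting on the support. As a drop evaporates, internal currents and the retreating edge carry small particles by different distances and gather them together. Reference markers can correct a shift, rotation or stretch of the whole field, but they cannot retrace all those separate journeys.

Cellulose nanocrystals move and clump in this way, and I suspect chitin will too. You could align the beads well and still assign a spot to a crystal that arrived later. Drying before the first photograph is a poor escape, since GFP loses much of its signal when dried.

I would choose the film. For cellulose, 1% gelatin keeps crystals apart, bright and in position while leaving them visible in TEM. Borrow that recipe by mixing your labelled suspension, at 0.002 mg/mL, with an equal mass of 2% gelatin. Warm it to 45 °C for 15 minutes, cool to room temperature, apply 5 µL for 2 minutes, and blot. Photograph promptly, then dry without washing or staining. Since chitin needs its own validation, begin with one grid and a gelatin-only blank, and proceed if the label stays bright, the rods are visible, and neighbouring spots form the same pattern in both microscopes.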